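A faint flash in darkness can draw a larger response from a primate retinal cell after a background light has been on and off again. Exposure probably loosens a brake in the circuit. Since a few dark minutes may not restore it, physiologists collect their dark responses first.

Bacteria freshly diluted from an overnight culture can show a treatment's effect on RNA but apparently none on protein. One possible explanation is that the controls brought a supply of that protein with them. In each case, restoring standard surroundings fails to restore a standard specimen.

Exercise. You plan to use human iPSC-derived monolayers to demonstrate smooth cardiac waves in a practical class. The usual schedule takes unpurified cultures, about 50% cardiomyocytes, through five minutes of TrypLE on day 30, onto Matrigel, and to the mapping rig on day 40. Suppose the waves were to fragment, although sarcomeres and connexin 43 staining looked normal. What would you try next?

Solution. The schedule trusts a fresh start and a rest to erase what came before, yet a physiological state can outlive its circumstances. The thirty days in the first well match the earlier light or overnight growth. Replating matches the return to darkness or fresh broth.

That tells us where to look, but the rest must be learned about these cells. At around day 20 they lose much of their ability to reassemble a uniformly conducting sheet, by an unknown mechanism. Normal staining does not exclude this, and you might discard a perfectly good line. Extra growth should help the bacteria, whereas the remedy here is closer to the retinal one, which is to do the sensitive step early.

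Start another batch and lower the age at dissociation while keeping the age at measurement. Replate on days 12–18, ideally day 15, once beating is coordinated. Keep the cells on that Matrigel until day 40, giving 25 days against a minimum of 10. Before the class, pace at 60 and 100 bpm. A usable sheet should follow every stimulus with an unbroken wavefront.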